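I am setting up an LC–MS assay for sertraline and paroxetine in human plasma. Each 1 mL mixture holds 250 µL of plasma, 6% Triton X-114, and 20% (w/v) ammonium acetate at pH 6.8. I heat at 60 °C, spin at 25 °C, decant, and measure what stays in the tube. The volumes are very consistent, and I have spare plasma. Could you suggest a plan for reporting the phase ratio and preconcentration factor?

Your 20% ammonium acetate stands out, because that is enough to leave aqueous liquid below the surfactant as well as above it. Your decanted residue may include this lower layer, and consistent volumes would not reveal the error.

Prepare fresh tubes and count the layers, since the salt level at which a third appears is not well established. If you see three, decant and measure the upper liquid. Then slide a microsyringe to the bottom, slowly collect the lower liquid, and record its volume too. Measure the viscous remainder, Vs, before adding ethanol.

Report the phase ratio as Vs/(Vupper + Vlower). On a plasma basis, the theoretical preconcentration factor is 250 µL/Vs before dilution. If your earlier residues held both phases, they understate that factor by a multiple of 1 + Vlower/Vs and overstate the phase ratio.

For routine work, try 10% salt, which should give two layers and allow simple decanting. Both drugs are basic, so if recovery falls short, raise the pH to about 10 before adding salt, and inspect the layers again.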